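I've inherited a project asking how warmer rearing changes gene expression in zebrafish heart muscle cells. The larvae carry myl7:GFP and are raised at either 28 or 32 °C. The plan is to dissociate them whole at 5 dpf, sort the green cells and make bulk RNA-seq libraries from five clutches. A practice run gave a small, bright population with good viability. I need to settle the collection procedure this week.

What matters first is whether green identifies the cell I want. It fails to do so when other cell types transcribe the reporter's gene. That happens with mpeg1.1:GFP in whole larvae, where metaphocytes, dendritic-like cells, NK-like cells and neutrophils are collected alongside macrophages. No autofluorescence gate can remove cells that really make GFP, so such a sort needs separate evidence of identity.

Our driver is myl7, whose expression is well established as specific to cardiomyocytes. Digesting the rest of the larva adds unlabeled and autofluorescent cells, which ordinary gates handle. I have no reason to cross in another reporter, and I'll proceed with the single-color sort.

1. I'll split each clutch between the temperatures and treat clutches as biological replicates. Warmth speeds development, so I'll record stage and body length too.
2. I'll dissociate paired pools in the same way, alternating which goes first, and keep the suspensions cold afterward so that handling doesn't track treatment.
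3. I'll filter the cells, add a viability dye and use nontransgenic siblings to locate background fluorescence.
4. I'll collect live, non-autofluorescent, GFP-positive singlets through a wide nozzle at low pressure, holding the gates constant after confirming that they capture the bright population in both groups.
5. I'll rerun a small aliquot. With this driver, the GFP-positive percentage is a reasonable estimate of cardiomyocyte purity.
6. I'll sort similar cell numbers into lysis buffer, check RNA quality and prepare all libraries in one batch with a low-input kit.
7. I'll inspect library quality and test for a temperature effect with clutch included in the model.

I can report the resulting differences as changes in cardiomyocyte expression, noting any difference in developmental stage.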